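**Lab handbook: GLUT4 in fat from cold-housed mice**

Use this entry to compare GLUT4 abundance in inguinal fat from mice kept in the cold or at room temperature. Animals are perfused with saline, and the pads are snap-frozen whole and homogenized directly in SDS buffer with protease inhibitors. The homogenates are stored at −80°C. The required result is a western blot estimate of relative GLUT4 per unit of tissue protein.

Standard total protein normalization is appropriate here. It goes wrong when adipocytes are isolated in BSA, because washing leaves albumin that inflates protein readings and can mimic GLUT4. These pads go from freezer to lysis buffer without ever meeting BSA, so proceed normally.

1. Centrifuge at 14,000 × g for 10 minutes and take the aqueous layer, because lipid interferes with protein measurement and electrophoresis.
2. Measure protein by BCA. The reading represents the tissue's own protein and can be used directly to set the load.
3. Run 2.5–20 µg of pooled lysate to confirm that the stain and antibody signals rise in proportion to load. Saturated signals can look reproducible while hiding differences.
4. Load about 10 µg per mouse, provided this lies within the linear range. Put both housing groups on each gel so that transfer differences do not resemble a temperature effect.
5. Image total protein immediately after transfer to record what reached the membrane.
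6. Divide each background-corrected GLUT4 band by its lane total to adjust for loading, then compare the groups.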